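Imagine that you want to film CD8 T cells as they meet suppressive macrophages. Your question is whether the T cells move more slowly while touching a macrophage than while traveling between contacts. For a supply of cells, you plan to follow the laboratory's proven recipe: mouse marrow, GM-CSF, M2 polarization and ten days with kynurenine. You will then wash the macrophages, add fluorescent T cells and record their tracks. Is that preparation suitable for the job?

It is, and I want you to see why. There are two occasions when kynurenine should make you pause. One is a culture ending at about a week, since the suppressive effect in these macrophages takes nine or ten days to develop. The other is a claim that kynurenine produces this effect directly through its receptor. The cells have to convert it first, which you demonstrate by blocking the pathway and restoring the response with quinolinate.

Now look at our case. The recipe already provides ten days, and we are asking how fast T cells move. Learning which metabolite conditioned the macrophages would change neither the measurement nor our conclusion, so we have no reason to block an enzyme.

Do the ordinary things well. Confirm that the batch is viable and suppresses proliferation in a companion well. Keep temperature and frame interval constant, divide each track into periods with and without contact, and compare speeds within each cell across several preparations. Follow the recipe as written, and book the microscope for day ten.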